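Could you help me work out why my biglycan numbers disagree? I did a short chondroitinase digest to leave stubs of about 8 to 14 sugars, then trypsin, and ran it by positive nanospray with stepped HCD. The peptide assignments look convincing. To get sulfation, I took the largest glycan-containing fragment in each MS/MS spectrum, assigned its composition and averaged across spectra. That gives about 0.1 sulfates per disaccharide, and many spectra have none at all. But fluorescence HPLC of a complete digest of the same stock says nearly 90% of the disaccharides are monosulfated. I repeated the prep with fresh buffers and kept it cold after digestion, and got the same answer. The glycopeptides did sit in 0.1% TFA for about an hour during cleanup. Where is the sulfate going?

Most likely it's being lost during HCD. Protonated glycopeptides shed SO3 (79.957 Da) more easily than they break glycosidic bonds, so fragments undercount sulfate. It largely survives gentle nanospray, so your MS1 scans should still hold the count. An hour in cold or room-temperature 0.1% TFA should remove little.

1. Recalculate from your existing neutral precursor masses: sulfates = (precursor − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the six-sugar stub. Subtract other modifications first, and weight by peak area. If sulfation rises substantially, that's your explanation.
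2. If it stays low, look for exactly coeluting peaks 79.957 Da apart, since source loss can vary between instruments. Soften the source first, keeping negative mode as a fallback.
3. If it's still low, run disaccharide HPLC on the purified stubs. They may really be less sulfated than the whole chain, or cleanup may lose the sulfated ones.

Exclude the four linker sugars when counting disaccharides, and trust HPLC for overall sulfation.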